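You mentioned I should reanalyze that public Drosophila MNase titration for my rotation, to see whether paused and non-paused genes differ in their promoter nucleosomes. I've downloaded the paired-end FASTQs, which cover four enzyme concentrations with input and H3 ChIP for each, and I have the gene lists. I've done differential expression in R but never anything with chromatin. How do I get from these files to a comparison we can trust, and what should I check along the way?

Compare H3 profiles between expression-matched gene groups at each dose separately, since digestion changes apparent occupancy.

Run FastQC, trim adapters, and align to dm6 with Bowtie2 (-X 1000), keeping proper pairs with MAPQ of at least 20. Check that your gene lists match that annotation and that fragments shorten with increasing enzyme.

Make deepTools bamCoverage tracks for 140 to 200 bp fragments and those under 140 bp, overriding the --MNase length defaults. Normalize each class to its own total. Even light digestion can cut fragile nucleosomes short, so mononucleosome or all-size tracks can miss them. Plot strand-oriented heatmaps 1 kb either side of each TSS. Expect a mononucleosome trough at the promoter and a +1 nucleosome near +135 bp.

In R, compare promoter and +1 signal per gene in both classes, bootstrapping genes for confidence intervals and checking GC content. Doses aren't replicates. Signal seen only in input may be nonhistone protection, while a short-fragment H3 peak in the lightest digest's trough that fades with digestion suggests fragile nucleosomes.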